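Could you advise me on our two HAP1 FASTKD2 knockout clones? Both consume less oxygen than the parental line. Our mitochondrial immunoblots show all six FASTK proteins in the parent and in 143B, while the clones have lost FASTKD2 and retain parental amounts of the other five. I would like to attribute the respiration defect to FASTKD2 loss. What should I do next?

Go ahead with a standard rescue. Trouble arises when a HAP1 stock already lacks FASTKD2, so that deleting it removes nothing and deleting a relative leaves two members missing. That varies between laboratories, which is why each stock needs checking against an expressing line. Editing can also raise or lower a relative. Your blots settle both points, since the parent makes the whole family and only FASTKD2 changed. Re-express FASTKD2 in both clones, include empty-vector controls, and repeat the oxygen measurements. If respiration recovers, report an ordinary single-knockout phenotype.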